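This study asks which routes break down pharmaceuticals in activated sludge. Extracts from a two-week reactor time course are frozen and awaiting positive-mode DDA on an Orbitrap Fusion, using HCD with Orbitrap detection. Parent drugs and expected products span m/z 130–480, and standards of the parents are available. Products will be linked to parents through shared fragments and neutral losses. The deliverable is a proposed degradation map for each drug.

The maps depend on heavy fragments, which show what each molecule has gained or lost. On this instrument, ions beyond about five times the MS2 first mass can be poorly detected. A conventional start at m/z 50 would weaken evidence above 250, so large products could become disconnected from their parents and whole branches could be missed. We will therefore settle acquisition before thawing the extracts.

1. We will provisionally fix the first mass at 85, giving useful coverage to around 425.

2. We will list the heaviest fragment needed for each drug. Where it lies well above 425, we will test a separate start near its m/z divided by five.

3. We will measure parents of low, intermediate and high mass with starts of 50, 70, 85 and 100, leaving collision energy and ion filling untouched. This check matters because the ratio has narrow support and other laboratories' findings vary.

4. We will compare absolute intensities of heavy fragments and intact precursors, selecting the lowest start that retains the necessary ions. If nothing recovers as the start rises, 50 can stay.

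5. If the chosen start excludes useful small fragments, we will validate a second injection from 50 for precursors under 250.

6. We will next tune energy from stepped normalized values of 10, 30 and 50%, aiming for a precursor at 15–45% of the base peak.

7. We will view standards head-to-tail against references over their common range, judging the heavy drugs on their own.

8. We will then acquire the time course, link related spectra and order candidate products by when they appear. A missing fragment below the first mass or well above five times it will not count against a proposed reaction. Any branch that hinges on such an ion will be reacquired with a suitable range.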